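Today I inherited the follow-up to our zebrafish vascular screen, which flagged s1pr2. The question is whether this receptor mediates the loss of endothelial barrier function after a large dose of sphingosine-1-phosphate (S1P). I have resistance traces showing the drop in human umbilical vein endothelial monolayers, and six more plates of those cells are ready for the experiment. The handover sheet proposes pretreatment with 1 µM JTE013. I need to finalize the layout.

Does the S1PR2 label on this compound apply to my experiment? I would doubt it if I were bathing zebrafish embryos. There, JTE013 can fail to rescue S1pr2 overexpression even at 50 µM, and other S1P antagonists appear to hit subtypes their labels don't predict. I would have to overexpress each fish receptor and see which phenotypes the drug rescued.

But my plates contain human cells. The screen only supplied the candidate, and the receptor I am blocking is one against which JTE013 was characterized. I can use the mammalian pharmacology and keep the proposed dose.

1. I'll confirm S1PR2 expression at this passage and wait for the monolayers to reach a stable resistance.
2. I'll move all wells into the same low-serum medium, since serum contains S1P, and let the readings settle again.
3. I'll assign replicate wells to vehicle, JTE013 alone, S1P alone, and JTE013 plus S1P, matching the solvent and carrier throughout. Alongside 1 µM antagonist, I'll include 0.1 and 0.3 µM to look for dose dependence.
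4. I'll pretreat for 30 minutes, add the S1P dose used for the existing traces, and record over the same interval.
5. I'll normalize each well to its baseline and compare the S1P-induced drop with and without antagonist. The drug-only wells will show whether resting resistance shifts.
6. I'll check viability and repeat with independent cultures.

If JTE013 reduces the drop without harming the cells, I'll read that as support for S1PR2 involvement. Like most inhibitors, it has other targets as the concentration rises, so I'll keep the dose low and back up a positive result with S1PR2 knockdown. The handover plan is sound, and I can start tomorrow.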